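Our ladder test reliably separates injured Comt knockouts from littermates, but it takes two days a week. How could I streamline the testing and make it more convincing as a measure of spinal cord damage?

I'd cut testing to baseline, the first week of consistent stepping, and endpoint, after checking that those points preserve the effect in your existing data. Film three to five crossings per mouse with an angled mirror, then score hindlimb errors per step, blinded. DeepLabCut can speed up scoring once validated against manual counts.

The main weakness is that Comt loss alters catecholamine metabolism, and can affect anxiety and pain sensitivity, so performance could differ without extra damage. Include shams of both genotypes, test the genotype by injury interaction, record crossing speed, and vary rung spacing to limit learning. Even normal shams can't exclude this confound, because injury may make stepping more dependent on dopamine, though that's uncertain for Comt.

Then relate each mouse's errors to spared white matter at the epicentre, and to nearby axon and neuron counts, which can differ when area doesn't. If knockouts do worse at equal sparing, report a functional difference, since the ladder alone can't establish greater damage.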